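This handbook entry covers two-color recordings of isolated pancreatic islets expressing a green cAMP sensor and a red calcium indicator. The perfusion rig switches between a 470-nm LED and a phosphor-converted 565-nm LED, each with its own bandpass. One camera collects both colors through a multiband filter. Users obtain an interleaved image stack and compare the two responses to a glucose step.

1. Look up the 565-nm bandpass's transmission near 425 nm. The LED has a secondary peak there, and escaping violet light can put cAMP sensor fluorescence into the calcium frames. Switching LEDs therefore does not guarantee separation.

2. Fit a 450-nm longpass after that LED unless violet blocking is already verified. This matters most, because everything below assumes clean calcium frames.

3. Image green-only islets under that LED with and without the longpass, since the leak's magnitude is uncertain and sensor dependent. Dimming beyond normal filter loss means affected experiments need repeating.

4. Image purified green protein, red protein and buffer at several powers and exposures, because blue light also excites the red indicator. At your working ratio of LED energies (power × exposure), plot the red protein's blank-subtracted F470 against F565. The slope is C. The green protein checks the opposite direction.

5. Calculate F470 − C × F565 before ΔF/F to remove the red contribution. Omit this when that contribution is small relative to the green signal, since subtraction adds noise.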